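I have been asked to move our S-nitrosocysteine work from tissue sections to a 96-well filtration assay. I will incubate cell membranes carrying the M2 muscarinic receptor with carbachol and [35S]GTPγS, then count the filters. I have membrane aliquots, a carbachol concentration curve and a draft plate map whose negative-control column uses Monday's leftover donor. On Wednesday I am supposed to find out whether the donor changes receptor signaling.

I cannot call that column negative yet. In brain sections, S-nitrosocysteine exposed to air and light for a couple of days can wipe out most agonist-stimulated binding, although fresh donor strengthens muscarinic responses. That evidence is thin and does not cover membranes, so I must check. If my leftovers inhibit, even an ineffective fresh donor would look stimulatory beside them.

I will give leftover donor, fresh donor, pH-matched vehicle and untreated membranes separate columns, each with and without carbachol. Pretreatment will be dark, with 1 mM EDTA and no dithiothreitol. I will divide each treatment's agonist-minus-basal counts by the untreated difference and multiply by 100.

I also need membranes with other receptors, including adenosine A1. If the leftovers suppress everything, they fail as a control, however colorless they are.

For specificity, I will check that 1 mM dithiothreitol during labeling reverses the fresh effect, that fresh S-nitrosoglutathione reproduces it, and that nitroprusside and 8-bromo-cGMP do not. That pattern would support S-nitrosylation without ruling out S-thiolation.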